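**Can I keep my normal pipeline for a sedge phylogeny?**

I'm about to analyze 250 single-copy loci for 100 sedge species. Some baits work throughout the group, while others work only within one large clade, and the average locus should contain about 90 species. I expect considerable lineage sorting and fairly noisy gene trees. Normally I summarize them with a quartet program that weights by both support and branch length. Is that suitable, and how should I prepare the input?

**Best answer**

Yes, go ahead with hybrid weighted ASTRAL. What settles it is that your average locus lacks just 10% of the species. When loci are restricted to clades but are that complete, it is about as accurate as support-weighted ASTRID.

The choice changes with emptier loci. As clade-based gaps grow, ASTRID keeps its accuracy in simulations while ASTRAL declines. With random gaps, weighted ASTRAL stays ahead of ASTRAL-III across 20–60% missing and is overtaken at 80%, which is where you would run Asteroid and unweighted ASTER beside ASTRAL-III. Your sedges are far from either case.

To prepare the input, leave poorly supported branches in place and have IQ-TREE put aBayes values on each gene tree. Gather the trees in one file, then enter:

`astral-hybrid -x 1 -n 0.333 -i genes.tre -o species.tre`

Those options convert each support s to (3s − 1)/2, so don't convert the values yourself beforehand. The tree in `species.tre` is the one to report.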